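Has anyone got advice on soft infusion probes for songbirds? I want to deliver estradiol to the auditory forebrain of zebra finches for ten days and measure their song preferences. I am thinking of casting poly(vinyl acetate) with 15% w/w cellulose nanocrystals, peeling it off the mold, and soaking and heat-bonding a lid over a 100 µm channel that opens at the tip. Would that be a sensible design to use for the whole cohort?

The detail that stands out is that your 100 µm channel goes straight from casting to soaking and bonding. In that composite, it will come out with only a quarter to half of its depth, however good it looked when peeled.

Once the film is dry, leave it on the mold and press both between PTFE sheets at 90 °C for an hour. That preserves the channel through bonding. Try the gentlest pressure that achieves this.

I would also halve the width. In rat cortex, pressed 100 µm channels can still collapse, whereas pumps feeding 50 µm channels average their expected output over six weeks. Replace the tip opening with two angled side outlets, which pick up less debris there.

Screen the probes underwater with air at 100 µL/h from a 3 mL syringe, accepting only outlet bubbles and a plunger force below 1000 g. Expect around 40% rejects.

Finch forebrain is a different tissue, so implant pressed 50 µm probes in a few birds, confirm delivery with dye, and start the cohort once that succeeds.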